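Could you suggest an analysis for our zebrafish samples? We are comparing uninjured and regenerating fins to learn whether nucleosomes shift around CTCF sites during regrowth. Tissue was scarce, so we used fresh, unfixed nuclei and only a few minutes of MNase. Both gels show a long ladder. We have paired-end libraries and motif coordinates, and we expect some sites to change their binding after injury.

The long ladder from unfixed nuclei is the important detail, because it indicates a light native digest. Many of your nucleosomes will still carry linker, and occupied CTCF sites may leave fragments near 122–137 bp. A standard mononucleosome filter overlaps that range, so altered binding could masquerade as nucleosome remodelling. Reports from different labs conflict, and these sizes may not transfer to fish tissue, so test them as you go.

First, split the reads into a 162–188 bp set for the flanks and a 122–137 bp set for the centre. Set aside 138–161 bp. Even with scarce material, resist restoring the 147 bp reads for depth.

Second, take whichever fin condition has stronger binding and draw fragment length against midpoint offset from the motif. Find the length at which the central cloud dies away, and start your nucleosome window above it without losing the neighbouring clouds. A whole-library histogram would drown out these sites.

Third, confirm that digestion is comparable and lock the windows for both conditions. Bin each set's midpoints at 10 bp, take a three-bin running average, and divide by the mean over the plotted interval. You can then compare positions, though not absolute occupancy.

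Fourth, look for a short-fragment summit on bound motifs, with a trough and flanking arrays in the long set. Fragile nucleosomes could still occupy that trough, because your filter may remove them.

Fifth, cluster sites on central signal in the more strongly bound condition. Keep that membership when plotting both sets in both tissues, so that an injury-responsive minority remains visible.

Finally, reserve fins for CTCF ChIP in each condition and for H3 ChIP after mild and stronger digestion. Central H3 that weakens in the stronger digest points to fragile nucleosomes. Until then, leave the particle unnamed. A shrinking central peak between intact arrays need not mean that CTCF has gone.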